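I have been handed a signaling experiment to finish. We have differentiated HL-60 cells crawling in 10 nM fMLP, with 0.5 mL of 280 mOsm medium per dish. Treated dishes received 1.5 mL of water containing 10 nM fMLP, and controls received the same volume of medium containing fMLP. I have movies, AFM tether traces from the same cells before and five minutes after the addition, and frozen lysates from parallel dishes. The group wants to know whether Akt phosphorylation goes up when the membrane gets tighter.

Can I treat these dishes as the high-tension condition? That label goes wrong when a dilution is mild enough for the cells to absorb. Stimulated HL-60 cells can keep both their tether force and their polarity at half their normal osmolarity, so an equal volume of water would have sent me back to test doses.

These dishes got three volumes, though. The final osmolarity is 280 × 0.5/2.0 = 70 mOsm, where these cells should be past their capacity to compensate at five minutes. The water contained fMLP, so the stimulus stayed constant. I can analyze the experiment as planned.

1. I will score polarity in the movies, expecting treated cells to lose their leading edges.
2. I will read the static tether force from the step at breakage in each trace. Traces with several steps get dropped because they contain several tethers. So do tethers lasting over 15 seconds, since actin polymerizes inside them.
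3. I will convert force to apparent tension with T = F²/(8π²B), assuming that B stays at 2.7 × 10⁻¹⁹ J.
4. I will subtract each cell's starting value from its later one. Apparent tension should roughly double. Labs have had mixed results with osmotic treatments, and these pairs will check the response in our hands at no extra cost.
5. I will blot the lysates for phospho-S473 Akt, normalize to total Akt, and compare water with the medium control.

If force and phosphorylation both rise, I will report that this readout of mTORC2 activity increases along with tension. Strong dilution does other things to cells, so a later claim of causation would need a 40% radial stretch in normal medium, with cells plated on a pre-stretched substrate as controls. The present dose needs no redesign, and I can thaw the lysates today.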